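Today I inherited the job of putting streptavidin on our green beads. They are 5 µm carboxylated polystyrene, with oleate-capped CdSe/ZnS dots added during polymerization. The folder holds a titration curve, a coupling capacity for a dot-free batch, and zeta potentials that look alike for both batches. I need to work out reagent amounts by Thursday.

I should measure coupling capacity on the green beads themselves. Dots gather at the surface and probably block carboxyls, even when titration and zeta potential look reassuring, so nothing in the folder settles this. I might lose a third or more, though evidence across bead types is thin. I'll couple saturating N-APPA using EDC/sulfo-NHS, wash, release its chromophore with TCEP, and read the bead-free supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹), running dot-free beads alongside. Moles released per milligram will be my ceiling, and streptavidin input will need its own optimization.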